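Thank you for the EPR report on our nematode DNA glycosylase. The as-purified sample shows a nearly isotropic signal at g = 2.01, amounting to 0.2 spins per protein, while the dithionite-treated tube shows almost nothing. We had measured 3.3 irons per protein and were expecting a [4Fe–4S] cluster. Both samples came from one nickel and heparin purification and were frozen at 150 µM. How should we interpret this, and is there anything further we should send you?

The signal most likely comes from [3Fe–4S]⁺, formed by oxidative loss of one iron from a minority of your clusters. Your results remain consistent with a mainly [4Fe–4S] protein, because the intact [4Fe–4S]²⁺ state is EPR silent.

The 0.2 spins account for 0.6 irons per protein. If the remaining 2.7 are in intact clusters, you have roughly 65 to 70% [4Fe–4S], 20% [3Fe–4S] and 10 to 15% apoprotein. These figures depend on the protein assay and assume little adventitious iron.

The dithionite result fits too. Reduction converts [3Fe–4S]⁺ to a state invisible in conventional EPR, while the intact clusters of endonuclease III and MutY family glycosylases are very hard to reduce. However, silence does not prove that an intact cluster is present, so I would proceed as follows.

1. Send us a UV–visible spectrum and tell us how you measured protein concentration. Expect a broad band near 400 to 410 nm, with an extinction coefficient around 15,000 to 17,000 M⁻¹ cm⁻¹ per cluster. Roughly equal acid-labile sulfide and iron would also argue against adventitious metal.

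2. Prepare a fresh batch quickly, anaerobically if possible, avoiding EDTA and adding 1 to 2 mM DTT after the nickel column. Send about 250 µL at 150 to 300 µM, frozen in liquid nitrogen, with a buffer blank. A smaller signal would point to purification damage.

3. Include a matched aliquot incubated anaerobically with DTT and a few equivalents of Fe(II) for 30 minutes, then desalted, plus a DTT-only control. Iron-dependent loss of the signal would support cluster repair. If iron content stays low, try full reconstitution with iron and sulfide.

For a definitive assignment, Mössbauer spectroscopy detects the silent cluster directly, though it needs about 300 µL of ⁵⁷Fe-enriched protein at 200 µM or more. If your main interest is enzymology, this preparation is probably usable now, provided you measure its active fraction by burst kinetics or active-site titration.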